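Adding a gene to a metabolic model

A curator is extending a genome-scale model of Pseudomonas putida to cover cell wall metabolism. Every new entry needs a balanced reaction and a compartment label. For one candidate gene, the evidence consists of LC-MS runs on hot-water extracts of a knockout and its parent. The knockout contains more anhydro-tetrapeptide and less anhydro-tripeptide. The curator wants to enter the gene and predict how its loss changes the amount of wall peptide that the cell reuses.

Soluble anhydromuropeptides inherit their stems from the wall that released them. A shift toward tetrapeptide can therefore mean that a periplasmic L,D-transpeptidase has stopped making tripeptide stems, or that a cytoplasmic L,D-carboxypeptidase has stopped trimming imported material. Entering the two peaks as substrate and product could make the model predict a recycling block in a cell that recycles normally. Settle the entry before simulating anything.

Begin with the nucleotide precursors, which may already be recorded in the runs. When trimming fails, the ligase Mpl uses tetrapeptide, so UDP-MurNAc-tetrapeptide accumulates and UDP-MurNAc-pentapeptide declines. Transpeptidase loss should leave the tetrapeptide precursor undetectable.

Next, compare muramidase digests of the two walls. A transpeptidase knockout should lose 3-3 links, tripeptide stems and glycine-exchanged stems, and its side walls should incorporate less fluorescent D-amino acid. A carboxypeptidase knockout should still label, and it may gain 3-3 links while losing cross-linking overall. Using molar percentages, total cross-linking equals dimers + 2 × trimers + 3 × tetramers.

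Then block import by removing ampG from parent and knockout, and measure both cells and medium. For a cytoplasmic enzyme, the anhydro-tetrapeptide gap should close, and UDP-tetrapeptide should sink below UDP-pentapeptide without necessarily vanishing. A gap that stays open places the likely reaction ahead of transport.

Finally, support the compartment label with signal-peptide prediction and a fluorescent fusion shown to be intact and functional. Test the purified protein with a known carboxypeptidase as the control, looking for conversion of disaccharide-tetrapeptide to tripeptide with pentapeptide spared.

These criteria have little testing across species and provide no numerical thresholds. Check the genome for additional transpeptidases and periplasmic carboxypeptidases, and remember that an Mpl unable to use tetrapeptide would hide the precursor signal. Until the evidence agrees, record only an effect on turnover-product balance and leave the gene without a reaction or compartment.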